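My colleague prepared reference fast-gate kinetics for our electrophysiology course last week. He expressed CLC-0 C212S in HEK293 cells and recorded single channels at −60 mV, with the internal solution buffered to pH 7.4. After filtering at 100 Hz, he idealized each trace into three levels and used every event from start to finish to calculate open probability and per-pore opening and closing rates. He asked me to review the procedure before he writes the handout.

Keep the whole-record analysis as it is. Counting every event causes trouble when the shared slow gate closes during the recording, because that adds zero-current time and lowers the apparent open probability and opening rate. Y512A does this often at the same voltage and pH, with some closures under 200 ms that resemble long fast-gate events. Its records need a cutoff near five fast closed-time constants, about 50 ms. Acidic conditions such as pH 5 also increase inactivation in both mutants.

He used C212S at pH 7.4 and −60 mV, where slow closures are essentially absent. Trimming would mostly remove real fast closures, so the handout can describe the ordinary procedure.

1. Filter the trace at about 100 Hz and assign each interval to zero, one or two open pores.
2. Add up the time at each level across the full record to obtain T₀, T₁ and T₂.
3. Count the upward steps, N₀₁ and N₁₂, and the downward steps, N₂₁ and N₁₀.
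4. Calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). Time at the middle level counts as half because only one of the two pores is conducting.
5. Calculate the opening rate as α = (N₀₁ + N₁₂)/(2T₀ + T₁) and the closing rate as β = (N₂₁ + N₁₀)/(2T₂ + T₁). The factors of two appear because either pore can make the next move from an outer level.
6. Apply a missed-event correction if dwell times approach the filter's dead time.
7. Finish with the usual checks for independent pores. The three occupancies should be close to (1−Po)², 2Po(1−Po) and Po², and the zero-current time constant should be close to 1/(2α).

His approach suits this construct under these conditions. He should state the mutant, voltage, solutions and temperature beside the reference values and go ahead with the handout.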